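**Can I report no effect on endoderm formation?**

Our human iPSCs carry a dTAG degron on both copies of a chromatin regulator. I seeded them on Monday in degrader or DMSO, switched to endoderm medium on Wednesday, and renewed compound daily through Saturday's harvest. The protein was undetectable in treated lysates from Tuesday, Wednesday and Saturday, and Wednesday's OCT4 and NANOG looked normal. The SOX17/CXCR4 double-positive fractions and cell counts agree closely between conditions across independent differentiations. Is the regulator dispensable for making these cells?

**Best answer**

A hasty verdict of "false negative, dosed too late" would throw away a sound result. That concern applies when a degrader goes in together with the differentiation cue, or after it. Even fast degradation may leave protein working during the first hours, and chromatin may take longer to change than the protein takes to disappear. In that situation, you would repeat with dosing begun a day ahead, then vary start and washout times separately.

Your dosing began on Monday, and the protein was already undetectable on Tuesday, a full day before induction. The cells met the cue depleted, retained their pluripotency markers, and were still depleted at harvest. You have no need to redo the schedule.

Go ahead with the ordinary comparison. Gate SOX17 and CXCR4 jointly, pair each treated culture with its DMSO control, and report the mean difference with a confidence interval, counting independent differentiations as replicates. Show the blots and dosing schedule alongside. You can conclude that depletion had no detectable effect on the yield of marker-positive endoderm in this line and protocol.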